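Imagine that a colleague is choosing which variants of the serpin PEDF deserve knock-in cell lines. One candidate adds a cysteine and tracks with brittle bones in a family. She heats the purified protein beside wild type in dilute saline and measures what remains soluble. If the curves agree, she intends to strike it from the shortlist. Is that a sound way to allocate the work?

Agreement would show equal stability only in that saline. Yeast-expressed Arg378Cys C1-inhibitor looks normal in buffer yet is less heat-stable in 30% Ficoll, possibly through crowding or Ficoll's chemistry. PEDF might conceal a similar weakness, and the family evidence warrants checking.

She should heat both proteins for two hours over a temperature range, with and without 30% Ficoll, then spin and compare soluble antigen against matched 4 °C controls. A Ficoll-only gap needs independent confirmation, while two matches call for activity and secretion assays at 37 °C. Meanwhile, the candidate should stay shortlisted.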